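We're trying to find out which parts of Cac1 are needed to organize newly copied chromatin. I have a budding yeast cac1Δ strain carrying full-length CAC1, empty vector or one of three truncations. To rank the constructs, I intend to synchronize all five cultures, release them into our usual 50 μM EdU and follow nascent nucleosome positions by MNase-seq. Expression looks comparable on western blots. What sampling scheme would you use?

Change the label before choosing times. Your empty-vector control lacks Cac1, and in such cells 50 μM EdU can switch on the checkpoint and severely hinder replication. Your ranking could therefore mix assembly defects with EdU sensitivity. The evidence is qualitative and limited to the deletion, so the truncations' tolerance is unknown. You can test it by following DNA content and Rad53 phosphorylation with and without EdU.

For the ranking, put all five through a density shift.

1. Grow them at 30°C with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until the DNA is uniformly heavy.
2. Add alpha factor for 90 minutes, wash, and continue the arrest for 60 minutes in light rich medium.
3. Release at 23°C without EdU. Fix about every five minutes from 33 to 60, and at 80.
4. Digest with MNase and spin the purified DNA in CsCl (1.4 g per gram of Tris-EDTA).
5. Dialyse and sequence the copied heavy-light and uncopied heavy-heavy DNA.

Verify that early heavy-light reads spread comparably from origins, then rank constructs by how quickly the two fractions' nucleosome patterns converge. Differences confined to the first five minutes after replication will escape you.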